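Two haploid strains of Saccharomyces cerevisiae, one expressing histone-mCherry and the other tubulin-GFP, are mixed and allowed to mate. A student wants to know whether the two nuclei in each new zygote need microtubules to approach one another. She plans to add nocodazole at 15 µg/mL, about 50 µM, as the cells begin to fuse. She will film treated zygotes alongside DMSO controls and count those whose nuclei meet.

Question 1. When is a dose of this size likely to mislead?

Answer. It can mislead when it is borrowed for a filamentous fungus that is filmed minutes after mounting. In Podospora anserina, bundles can persist at 175 µM, and prompt removal takes about 350 µM. Leftover tracks could keep cargo moving. Findings differ between labs, so anyone in that position should check a dose series against fluorescent tubulin.

Question 2. Does that concern call for a higher dose here?

Answer. No, it does not. Her cells are budding yeast, the organism for which about 50 µM is the established dose. She is borrowing nothing from another species, and going to hundreds of micromolar would only invite precipitation and side effects.

Question 3. How should she proceed?

Answer. She should use 15 µg/mL as planned, match the DMSO, and confirm microtubule loss in the GFP channel as a matter of routine. If nuclei meet in controls but stay apart in treated zygotes, she can conclude that their approach depends on microtubules.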